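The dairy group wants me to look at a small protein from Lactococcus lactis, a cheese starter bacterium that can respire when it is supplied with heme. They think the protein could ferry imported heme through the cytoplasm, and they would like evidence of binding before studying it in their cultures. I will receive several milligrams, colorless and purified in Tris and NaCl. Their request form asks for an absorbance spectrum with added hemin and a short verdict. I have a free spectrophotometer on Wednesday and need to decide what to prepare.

What would an empty spectrum mean? Shewanella oneidensis HtpA binds heme, yet its peak near 412 nm stays away for more than four hours in the absence of reductant. With 5 mM dithiothreitol (DTT), it shows up earlier and reaches a greater height. I have no evidence that this dairy protein is similar, but if it is, one scan would give the group a false negative. I will allow all of Wednesday.

I need two reactions, each containing 10 µM protein in 50 mM Tris-HCl, pH 7.9, and 150 mM NaCl. One gets 5 mM fresh DTT, and both get 10 µM hemin from a new DMSO stock. Each has two companions started simultaneously, one lacking protein and one lacking hemin.

Everything stays in the dark at 20 °C. I will collect 300–600 nm spectra on mixing, after half an hour, and on the hour until hour six. I will remove the buffer background from all of them and subtract both companions from each reaction at each time. A band that hemin makes unaided does not count.

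An immediate, steady peak in both reactions means that quick scans will do in future. For a slow or DTT-dependent peak, I will follow the better reaction until it stops growing and make sure that a nonbinding protein gives none under the same treatment.

My benchmate, reading this, asks, "Can you really count on DTT and six hours to catch it? What if you still see nothing?"

No, I can't count on it. Even for HtpA, DTT is not known to abolish the wait, and six hours is simply a manageable window. If I see nothing, I will check that the protein is folded and then try sodium dithionite without oxygen, with matched controls, though that is an unproven fallback. If that is blank too, my verdict will be that no binding was detected under these conditions.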